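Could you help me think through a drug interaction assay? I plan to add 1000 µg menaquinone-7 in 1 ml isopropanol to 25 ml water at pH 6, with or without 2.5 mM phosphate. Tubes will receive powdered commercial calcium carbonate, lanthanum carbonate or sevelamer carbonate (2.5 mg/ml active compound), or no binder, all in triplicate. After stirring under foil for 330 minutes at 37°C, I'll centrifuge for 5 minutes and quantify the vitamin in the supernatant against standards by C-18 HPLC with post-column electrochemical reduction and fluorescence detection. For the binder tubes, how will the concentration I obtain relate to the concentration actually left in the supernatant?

I'll follow the menaquinone-7 from the moment it enters the water. It finds itself at about 38 µg/ml in only 4% isopropanol, far above its true solubility, so it quickly gathers into fine particles. Over 330 minutes these can stay dispersed, stick to the wall or attach to the powder. Chemically, little happens to it, because the foil excludes light and neither 37°C nor the mild alkalinity from the carbonates should destroy much. In the centrifuge, vitamin on the powder goes down, while fine particles largely stay up.

Could something from the binders or phosphate accompany it and be counted as vitamin? To hide even 10% binding, it would have to mimic roughly 4 µg/ml, an enormous signal for this detector. Phosphate, calcium and lanthanum ions have neither the retention nor the fluorescence, and cross-linked sevelamer stays mostly in the pellet. An excipient would have to elute with an exceptionally hydrophobic molecule and also fluoresce at its hydroquinone's wavelengths, which I find very unlikely. Suppression is similarly unlikely, since the salts have long since passed when the vitamin reaches the reduction cell.

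I also wonder about its wait before injection, when dispersed vitamin could stick to a vial. Promptly diluting the aliquot into ethanol or isopropanol dissolves it and should make that loss small, and it will probably need dilution into the calibration range anyway. It then meets the column in the same state as the standards.

I therefore expect the concentration you obtain to match the concentration in the sampled supernatant, within ordinary analytical error, for all three binders with or without phosphate. That value includes both dispersed and dissolved vitamin, so I would judge removal by each binder against the matching no-binder tubes rather than the nominal 38 µg/ml.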